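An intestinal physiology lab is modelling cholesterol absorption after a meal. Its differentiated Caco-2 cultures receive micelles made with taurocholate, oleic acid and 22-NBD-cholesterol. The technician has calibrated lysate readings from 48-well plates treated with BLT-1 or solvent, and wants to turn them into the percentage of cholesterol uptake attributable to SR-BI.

The usual calculation is 100 × (1 − inhibited/control), but it assumes that the analogue follows cholesterol's routes into the cell.

Write the control reading as R + B, where R depends on SR-BI and B covers everything else. Complete, selective blockade leaves B, so the calculation returns 100R/(R + B). When a label makes B dominant, the answer approaches zero even if SR-BI handles plenty of real cholesterol. Averaging more wells leaves this bias intact.

The remedy is a tracer that depends on its carrier. Feed parallel wells 5 µM 21-methylpyrenyl-cholesterol or NBD probe in 5 mM taurocholate micelles, with solvent or 10 µM BLT-1, and calculate each percentage separately. Anticipate over 60% for pyrene and about zero for NBD. Report these as BLT-1-sensitive uptake, and confirm them by SR-BI knockdown, because the evidence is thin and varies by laboratory.

Nothing in this algebra makes B passive. NBD uptake can be reduced by high ezetimibe concentrations in Caco-2 cultures and by SR-BI deletion in mouse macrophages. Examine its dependence on carrier, ezetimibe and SR-BI or NPC1L1 before adopting it as a diffusion control.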